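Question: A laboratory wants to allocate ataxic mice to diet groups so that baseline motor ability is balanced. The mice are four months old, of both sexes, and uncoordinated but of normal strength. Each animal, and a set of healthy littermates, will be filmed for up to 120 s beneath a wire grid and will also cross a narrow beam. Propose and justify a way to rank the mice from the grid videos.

Model answer: Any ranking must decide which behaviours count against an animal, and the task allows more than one way of staying up. In such tasks, the safest-looking performance need not be the best, since probably only those with ability in reserve can relinquish a hold.

Here the tempting penalty is for hindpaws leaving the wire. It could put agile climbers at the bottom and stationary ataxic mice at the top, so the allocation would rest on a false picture of severity. Time to fall may not help, because strong mice bunch near the limit.

Hindlimb release with the forepaws holding should provisionally count in a mouse's favour, as healthy animals do it many times more often. Ataxic animals tend to keep their hindpaws in place and pause. Since they seldom release at all, immobility is likely to be more useful for ranking among them.

A blinded observer should record releases, pauses and total immobile time, keeping missed grasps separate. Pauses average under 3 s, so the minimum should start near 1 s and be fixed on coded pilot videos. The evidence being narrow, each score needs a Spearman correlation with beam performance within each genotype. If greater immobility accompanies slower crossings and more slips, rank by immobile time per second hanging.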